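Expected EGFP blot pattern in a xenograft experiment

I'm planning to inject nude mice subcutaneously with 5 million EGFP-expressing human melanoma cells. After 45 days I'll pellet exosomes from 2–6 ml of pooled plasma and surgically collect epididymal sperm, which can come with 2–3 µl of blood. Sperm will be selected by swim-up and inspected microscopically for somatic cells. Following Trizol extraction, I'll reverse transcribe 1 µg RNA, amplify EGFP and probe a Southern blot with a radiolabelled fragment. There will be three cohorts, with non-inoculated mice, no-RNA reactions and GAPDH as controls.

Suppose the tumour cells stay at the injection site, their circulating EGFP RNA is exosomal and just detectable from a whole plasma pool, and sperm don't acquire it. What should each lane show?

An EGFP transcript leaves the tumour inside an exosome, sheltered from plasma RNases and diluted throughout the circulation. If its blood is collected for plasma, it stays protected during handling and is pelleted with the vesicles from 2–6 ml. Trizol then releases it while inactivating nucleases. Only this concentration of a whole pool provides enough copies for a detectable band.

The same transcript could instead enter the sperm dish in blood picked up at dissection, and be mistaken for sperm RNA. However, 2–3 µl of blood contains roughly 1–2 µl of plasma, about a thousandth or less of the amount that is barely detectable. Even pooling ten mice would leave it around a hundredfold short. During swim-up, the exosome probably remains intact, but it merely drifts while motile sperm move into fresh medium, and it mostly stays in the supernatant when they are gently pelleted. Nothing concentrates it again. The radioactive probe cannot close that gap, since its sensitivity already applies to the plasma result. A stray tumour cell would carry far more template, but under the stated assumptions those cells remain at the injection site.

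The plasma exosome lanes from inoculated mice should therefore show a faint band at the EGFP amplicon size, perhaps varying between cohorts because it is near the detection limit. Sperm lanes from those mice should be blank for EGFP despite the trace of blood. Exosomes and sperm from non-inoculated mice should also be EGFP-negative, and no-RNA reactions should show nothing. GAPDH, assayed separately with primers that recognise the mouse sequence, should appear in sperm from both groups and probably more weakly in their exosomes. Tumour cell RNA, if included, should give a strong EGFP band.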